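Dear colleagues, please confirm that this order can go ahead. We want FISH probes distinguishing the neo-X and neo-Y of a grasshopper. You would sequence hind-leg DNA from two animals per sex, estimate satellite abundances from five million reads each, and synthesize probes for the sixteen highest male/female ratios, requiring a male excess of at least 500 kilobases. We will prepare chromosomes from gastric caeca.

Both of your criteria are calculated over the entire genome, although the target is one chromosome pair. A second filter on the same aggregate cannot recover what aggregation has removed. It still can't tell which source produced an excess, or detect a difference that leaves the amount unchanged.

Among four grasshoppers, an autosomal cluster can differ by megabases, clearing your threshold and even taking first place. A family enriched on the neo-Y but plentiful on autosomes will rank poorly, as will one that occupies different sites on the two chromosomes in equal amounts. The threshold also removes small families found only in males. You risk paying for autosomal probes while leaving diagnostic ones unmade.

We suggest amending the order so that sex bias decides at most eight probes. For these, we would use normalized ratios of 2 or above, absence of female reads, or ratios under 0.75, taking the most abundant in each direction before rarer ones. We would drop the 500-kilobase rule, because strongly male-biased families may be Y-exclusive even below 0.02% of the genome.

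The other eight, as a reasonable rather than proven share, should ignore bias. We would take families known from relatives' sex chromosomes, then any grouped with ribosomal DNA, then clear tandem families of both high and moderate abundance. Please fix caeca from the four sequenced animals and several more of each sex, and accept a marker only when its sites differ consistently between neo-X and neo-Y.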